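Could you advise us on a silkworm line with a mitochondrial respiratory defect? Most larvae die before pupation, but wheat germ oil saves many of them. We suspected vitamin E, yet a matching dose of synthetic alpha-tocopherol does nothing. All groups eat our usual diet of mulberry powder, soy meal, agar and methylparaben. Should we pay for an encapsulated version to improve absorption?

First test the methylparaben. This preservative can harm mitochondria, and together with mild toxicity from a synthetic preparation it could erase a benefit, even while the oil works.

Make fresh diet with and without it. On each, give mutant and healthy larvae no supplement, tocopherol or oil at unchanged doses, using replicate trays and recording mold. Subtract unsupplemented survival from tocopherol survival within each diet. A larger gain in mutants without methylparaben indicates masking, while losses among healthy larvae suggest adverse effects. The evidence comes from one fly mutant, so this comparison must decide whether it applies to silkworms.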